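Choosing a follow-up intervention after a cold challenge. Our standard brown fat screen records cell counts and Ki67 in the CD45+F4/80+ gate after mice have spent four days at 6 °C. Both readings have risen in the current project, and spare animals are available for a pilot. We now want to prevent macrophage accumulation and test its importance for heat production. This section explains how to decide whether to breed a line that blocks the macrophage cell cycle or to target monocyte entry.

A hasty decision would block macrophage division when the dividing cells may be dendritic cells. Monocyte-derived dendritic cells carry F4/80 and expand in cold brown fat, so the extra Ki67 and the extra macrophages may be separate events.

1. Run the pilot with a fuller panel, because isotype controls cannot expose real staining on another cell type. Exclude eosinophils and monocytes, and define macrophages as CD64+MerTK+. Find CD11c+MHCII+ dendritic cells in the remainder, using CD11b and CD209a for the monocyte-derived subset.
2. Give a two-hour EdU pulse on day three or four, including warm controls. Record each subset's count per depot and labelled fraction, since pooling hides who is cycling.
3. Back-gate EdU+ events onto the identity markers to verify their assignment.
4. Breed the cell-cycle line only if macrophage labelling rises with dendritic cells excluded. If macrophages accumulate without it, test recruitment, remembering that blocking monocytes affects both cell types.

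Recruitment is the likelier explanation, but it is inferred from transcripts at one time point, so finish the pilot before ordering mice.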